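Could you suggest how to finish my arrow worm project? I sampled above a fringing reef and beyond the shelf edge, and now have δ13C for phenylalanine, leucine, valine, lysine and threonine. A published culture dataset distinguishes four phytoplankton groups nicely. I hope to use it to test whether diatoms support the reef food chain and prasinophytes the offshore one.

Get isoleucine measured first. The published separation survives losing lysine, but without isoleucine, expect diatoms and prasinophytes to overlap, erasing your contrast.

This comes from one library, so check it. Fit linear discriminant models to the cultures with and without isoleucine, each time subtracting every sample's panel mean and dropping one redundant column. Compare leave-one-out confusion between those two groups, rather than overall accuracy. If they merge and isoleucine is unobtainable, skip source assignment and compare individual centred amino acids between your reef and offshore worms.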